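Dear student,

Evidence that something has begun is easily mistaken for evidence that it will finish. Immunologists meet this when a donor's B cells promptly activate the signalling protein STAT6 after cytokine treatment, yet barely respond the next day. A shortened receptor can deliver the first signal while hindering what follows.

Biochemists meet it when loading DNA into cohesin, a protein ring. Without ATP hydrolysis the reaction stops partway, but the DNA is already enclosed well enough to survive cold washing and be counted as loaded. Both assays award full credit for partial progress. Now consider your plan.

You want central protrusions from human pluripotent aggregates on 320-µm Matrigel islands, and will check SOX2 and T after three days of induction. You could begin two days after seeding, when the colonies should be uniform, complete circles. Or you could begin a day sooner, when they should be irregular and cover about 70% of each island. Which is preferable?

Your check also stops short of the result you want, so it can pass finished and unfinished colonies alike. The SOX2 centre and T edge are your early signal or enclosed DNA. Both schedules will probably produce them, and you might then choose the tidy circles, believing that nothing was lost.

Unlike those colleagues, you also have a culture condition to correct. Full islands mostly give domes, whereas those at least about half covered but unfilled generally protrude. Altered forces may explain this, though we don't know. Take the earlier start, confirming that bare matrix remains. Apply 10 µM SB431542 and 3 µM CHIR99021, fresh each day, and on day three look in confocal side views for a protrusion standing on a flat base.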